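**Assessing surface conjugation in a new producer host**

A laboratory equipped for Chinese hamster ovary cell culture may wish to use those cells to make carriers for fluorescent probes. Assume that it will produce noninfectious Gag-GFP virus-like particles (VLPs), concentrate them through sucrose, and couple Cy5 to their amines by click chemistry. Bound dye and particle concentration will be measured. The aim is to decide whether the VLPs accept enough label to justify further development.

Dye divided by particle number says nothing about which particles carry it, and VLPs co-purify with extracellular vesicles. In cushion-purified HIV-1 Gag-GFP preparations from human HEK293 cells, amine-directed click labelling puts most dye on the vesicle minority. About 95% of VLPs have no detectable label, even when the average is hundreds of dyes per particle. For hamster cells, treat the distribution as unknown and measure it as follows.

1. **Prepare a mock stock.** Transfect parallel cultures with a noncoding plasmid and purify their vesicles identically.
2. **Count.** Measure total and GFP-positive particles in the VLP preparation by nanoparticle tracking. The difference is its vesicle count.
3. **Match the vesicles.** Adjust the preparation to 1.22 × 10^12 total particles/mL. Bring the mock stock to the vesicle concentration of that mixture, so that both reactions contain equal numbers of vesicles.
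4. **Label in triplicate.** Use 82.6 μM DBCO-sulfo-NHS for 24 hours, followed by 35 μM Cy5-azide for 12 hours, in PBS at pH 7.4 and 37 °C with agitation. Include controls without DBCO.
5. **Quantify.** Pellet through 30% sucrose to remove free dye, recount, measure Cy5 against standards and subtract the controls.
6. **Compare.** Divide the mixture's entire dye content by its vesicle count. A value near the dye per mock vesicle means that vesicles alone can explain the signal.
7. **Image.** Record GFP and Cy5 at super-resolution and score the fraction of green particles bearing dye. Count peaks over 200 nm apart as separate particles.

The last step carries the most weight, because only the images assign dye directly to VLPs. Report bulk loading as an average over all particles, and develop the hamster VLPs with this chemistry only if the imaged fraction meets the needs of the probe application.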